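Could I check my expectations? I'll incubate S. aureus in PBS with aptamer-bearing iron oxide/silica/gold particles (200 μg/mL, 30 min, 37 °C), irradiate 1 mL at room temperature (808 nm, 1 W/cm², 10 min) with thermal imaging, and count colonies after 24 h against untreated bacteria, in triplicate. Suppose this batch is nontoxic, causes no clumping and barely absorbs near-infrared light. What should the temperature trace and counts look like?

Let's start with the energy. With the particles barely absorbing, we mostly have water, which takes up roughly 2% of 808 nm light per centimetre. If about a watt crosses our sample, we deposit around 12 J in ten minutes. That warms 1 mL by about 3 °C before heat losses, which won't trouble S. aureus.

Now suppose we got a misleading result while the untreated plates looked fine. Working backwards, those plates can't tell us what happened at the particle surface. Could bound particles scorch the cell wall without the camera noticing? We would need local temperatures around 50 °C, but heat leaves such small objects very quickly. At this continuous irradiance, weak absorbers stay within a small fraction of a degree of the liquid, so we can dismiss that.

The other unseen step is the transfer from 37 °C. A sample irradiated immediately will cool by several degrees, masking the slight laser warming. That could easily change the shape of our trace, but it won't affect survival, and letting the tube reach room temperature first removes it.

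So we expect a nearly flat trace, rising roughly 1 to 3 °C at most from room temperature, much like irradiated PBS. With no toxicity, no clumping to merge several cells into one colony and no meaningful heating, our counts should match the untreated bacteria within plating scatter: about 100% survival and essentially zero log reduction.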